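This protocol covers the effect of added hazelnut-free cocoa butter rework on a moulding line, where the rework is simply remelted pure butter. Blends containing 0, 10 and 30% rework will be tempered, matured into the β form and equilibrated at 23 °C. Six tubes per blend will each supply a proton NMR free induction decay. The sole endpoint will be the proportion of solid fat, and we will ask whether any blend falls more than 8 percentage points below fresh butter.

Model choice follows from the endpoint. Matured cocoa butter is the kind of material in which a three-term analysis overstates α, by something like a fifth of the whole signal. Were we estimating residual α, or naming the leading polymorph in a mostly melted sample, we would acquire CPMG echoes and use restricted distributions. Our endpoint pools all crystals, so a misallocation between them leaves it essentially intact. The two approaches agree on that pooled quantity to around 2 points.

Every decay will therefore receive the established treatment, with a Gaussian, a single damped sinc at A = 0.2 µs⁻¹ and a liquid component. Solid fat will be computed as the Gaussian and sinc amplitudes together, divided by the sum of all three. Acquisition and fitting settings will be identical across blends, and no conclusions about polymorphs will be drawn.

We will estimate each blend's mean difference from fresh butter with a 95% confidence interval. A blend will be accepted if that interval excludes a loss greater than 8 points.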